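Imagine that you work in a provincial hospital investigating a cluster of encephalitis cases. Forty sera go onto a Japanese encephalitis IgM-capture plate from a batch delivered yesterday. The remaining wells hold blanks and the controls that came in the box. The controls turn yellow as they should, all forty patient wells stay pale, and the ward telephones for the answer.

Every well that turned yellow was filled from the box. That matters because a kit's positive and cutoff controls may be biotinylated IgM, which binds the plate and streptavidin-enzyme without needing antigen or detection antibody. If either reagent has failed, you get exactly this plate, however many patients are infected. So tell the ward that the answer is unverified. Repeat the test with a negative serum and an independently confirmed Japanese encephalitis IgM serum, preferably a weak one. Believe the pale wells only when that known positive reads positive beside them.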